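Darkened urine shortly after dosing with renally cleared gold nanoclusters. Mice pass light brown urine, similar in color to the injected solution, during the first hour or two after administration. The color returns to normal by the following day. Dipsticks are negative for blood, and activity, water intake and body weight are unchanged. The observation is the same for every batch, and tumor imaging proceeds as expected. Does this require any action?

No, this is the expected appearance of renal clearance. Gold nanoclusters are brown in solution, and a substantial share of the dose can reach the bladder within the first hour or two, tinting the urine the same color. The negative dipsticks argue against blood, hemoglobin or myoglobin, and the return to normal color, unchanged behavior and weight, and consistency across batches all fit ordinary excretion.

Continue dosing and imaging as planned, with your usual monitoring. Record the color change as an expected finding and tell the animal care staff, so that stained bedding isn't reported as bleeding. If the bladder signal ever obscures a nearby tumor, let the mouse void before imaging and wipe any urine off the fur, since the excreted clusters can produce a false hot spot.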